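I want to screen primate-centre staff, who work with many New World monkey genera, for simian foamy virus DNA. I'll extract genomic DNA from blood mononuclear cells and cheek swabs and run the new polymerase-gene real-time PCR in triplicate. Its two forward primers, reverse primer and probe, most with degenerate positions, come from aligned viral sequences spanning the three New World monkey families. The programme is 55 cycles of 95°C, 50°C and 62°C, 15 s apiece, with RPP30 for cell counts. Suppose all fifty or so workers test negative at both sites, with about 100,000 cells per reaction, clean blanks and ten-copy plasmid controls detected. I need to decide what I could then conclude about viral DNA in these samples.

If these negatives were wrong despite good controls, the first place I'd look is the viral sequence. Your plasmid shows that the assay detects one known template, whereas a worker could carry a divergent strain. To erase the signal, though, mismatches would have to disable both forward primers, the reverse primer or the probe. You are targeting the conserved polymerase gene, with degenerate oligonucleotides drawn from all three families, permissive annealing at 50°C and 55 cycles. Scattered mismatches would more likely delay amplification than abolish it. An unusual lineage could escape, but wholesale failure across the viruses your staff encounter is unlikely.

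The other step to consider is getting a rare template into the well and amplifying it among human DNA. About 100,000 cells supply roughly 0.6 to 0.7 µg, an ordinary PCR load, and normal RPP30 results argue against serious loss or inhibition. Spiking ten copies into a few extracts would confirm this at the low end. Sampling still sets a floor: triplicates examine about 300,000 cells, so even perfect detection needs around one copy per 100,000 cells for a 95% chance of capturing any. Human foamy virus loads can fall below that, which limits claims about infection but leaves a statement about detectable DNA intact.

You could conclude that these blood and cheek samples contain no detectable New World simian foamy virus DNA, with a demonstrated sensitivity of about ten copies per reaction, or roughly one per 10,000 cells, for sequences the assay covers. That is a sound negative result, and I would report it with that limit. It doesn't establish that nobody has ever been infected, and if you need to answer that as well, add serology with New World viral antigens.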